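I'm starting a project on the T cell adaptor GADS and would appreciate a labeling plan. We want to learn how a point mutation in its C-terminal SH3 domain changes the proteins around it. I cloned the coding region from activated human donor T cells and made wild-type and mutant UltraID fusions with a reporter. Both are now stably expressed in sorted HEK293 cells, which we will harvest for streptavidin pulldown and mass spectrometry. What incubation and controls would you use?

The usual choice is 50 µM biotin for 10 minutes, and its weakness is that it can fail in activated, expanded primary human T cells. Those may need 500 µM for 2 to 16 hours. Your donor cells supplied only the coding region, however. Labeling will happen in HEK293, where the short pulse normally works, so go ahead with it.

1. Confirm that both fusions are full length, similarly expressed and located where you expect. Unequal expression could masquerade as an effect of the mutation.

2. Prepare parental cells and a line carrying UltraID on an inert protein of similar size, such as GFP. Grow all four lines to comparable density in their customary medium.

3. Add biotin to 50 µM for 10 minutes at 37°C, staggering the dishes so that each gets equal time. Keep a companion dish of every line without the supplement.

4. Put the dishes on ice and wash several times with cold PBS, gently because these cells detach easily. Then lyse. Any free biotin carried over will compete for the beads.

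5. Probe a little lysate with streptavidin. Look for a clear increase over the companion dish and a banding pattern different from that of the GFP fusion. If both are present, the conditions are settled. If the lane is blank, examine the construct and detection reagents first.

6. Scale up with independent replicates, capture on streptavidin beads and submit the samples. Save some total lysate to check for differences in protein abundance.

7. Compare each bait with the GFP control, check for known partners that HEK293 expresses, and then compare mutant with wild type. Partners restricted to T cells will be missing from this system.

An overnight, high-dose incubation is unnecessary here and could add background that obscures the difference you are looking for.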